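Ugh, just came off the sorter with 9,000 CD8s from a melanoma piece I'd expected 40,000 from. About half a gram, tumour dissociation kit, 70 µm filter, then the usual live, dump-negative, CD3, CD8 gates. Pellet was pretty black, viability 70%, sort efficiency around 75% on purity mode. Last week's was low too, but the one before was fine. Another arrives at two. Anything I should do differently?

My best bet is that melanin and dead cell debris are crowding the sort, although 75% efficiency only explains a drop from 12,000 to 9,000. These pieces may simply contain fewer CD8s.

Before two, compare the three runs. Few CD8s among clean, live lymphocytes suggests biology, while CD3+ CD8+ cells outside your scatter or dump gates suggest gating losses. Tumour CD8s can pick up CD14 from myeloid cells, though how often is uncertain, so if your dump includes CD14 and catches live CD3+ CD8+ singlets, give it its own channel. Dim CD8 suggests overdigestion, so use the kit's epitope-preserving option.

Today, trim necrosis, digest, rinse the filter well and run a Ficoll gradient (400 g, 25 minutes, brake off), keeping the pellet until you've checked recovery. For a tiny piece, use CD45 beads instead. Add CD45 to the stain and slow the sort until efficiency exceeds 90%. Counting beads in an aliquot before cleanup will show whether the CD8s were ever there.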